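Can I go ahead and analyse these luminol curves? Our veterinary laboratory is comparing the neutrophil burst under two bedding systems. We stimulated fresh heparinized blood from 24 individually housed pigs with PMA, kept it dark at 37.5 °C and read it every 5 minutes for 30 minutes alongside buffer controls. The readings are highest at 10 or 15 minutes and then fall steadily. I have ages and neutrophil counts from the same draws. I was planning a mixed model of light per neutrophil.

A hasty comparison of raw light would mistake having more neutrophils for having more active ones. Your plan already deals with that, so go ahead.

The other thing I check with a half-hour recording is whether it ended too soon. That problem arises with horse whole blood, which appears to peak at about 50–60 minutes with 0.9 µM PMA at 37.5 °C and needs at least 90 minutes of readings. Cutting it short captures only the climb, so slow animals seem weak. Your samples are from pigs, which normally peak at 10–15 minutes, and your curves do just that. You have captured the peak and the decline, and there is no reason to repeat anything with a longer run.

The usual analysis applies.

1. Write down that the comparison of whole, neutrophil-corrected curves is your primary test before looking at group differences.
2. Plot each pig's stimulated tube beside its buffer control to catch failed stimulation or unusual background.
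3. Divide every reading by that pig's neutrophil count.
4. Fit bedding, time and their interaction as fixed effects, treating time as a factor because the response rises and falls. Give each pig a random intercept, and use autoregressive errors because neighbouring readings resemble each other.
5. Fit the model with and without age by maximum likelihood, and choose between the two using AIC or BIC.
6. Present the maximum and the area from 0 to 30 minutes as supporting figures. For the area, average each adjacent pair of readings, multiply by 5 minutes and add the results. Peak and area tend to be closely correlated, so their agreement is not independent confirmation.

Your present window can stay for further pig samples under these conditions. If you change the species, PMA concentration or temperature, run a few samples first to see that the curves still fall before the end.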